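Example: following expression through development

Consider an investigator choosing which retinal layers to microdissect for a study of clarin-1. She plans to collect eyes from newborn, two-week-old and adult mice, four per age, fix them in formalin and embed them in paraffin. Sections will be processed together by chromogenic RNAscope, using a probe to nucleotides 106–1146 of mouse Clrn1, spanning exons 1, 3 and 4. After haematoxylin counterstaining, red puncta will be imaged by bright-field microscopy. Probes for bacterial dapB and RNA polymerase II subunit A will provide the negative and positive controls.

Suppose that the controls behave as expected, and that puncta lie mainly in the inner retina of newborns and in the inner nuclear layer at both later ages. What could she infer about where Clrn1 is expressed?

For this map to be wrong despite good controls, the fault would have to lie in something they do not test. The dapB probe checks background from the tissue and detection chemistry, and the polymerase probe checks RNA preservation and access, but neither tests whether the Clrn1 probe binds another transcript. RNAscope, however, requires adjacent probe pairs to bind, with several pairs needed for a visible dot. An unintended RNA would need extensive sequence identity, which is unlikely even for the other clarins. Nonspecific sticking should also have appeared with dapB. A consistent, layered pattern is therefore very unlikely to be spurious.

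A second possibility is that expression elsewhere has been missed. A probe covering about a kilobase across three exons should detect variants sharing a substantial part of that sequence, although it cannot distinguish them. Good positive-control staining in the outer nuclear layer would make abundant hidden photoreceptor expression implausible. Melanin could obscure sparse dots in the pigment epithelium of pigmented mice, but that would not alter the distribution within the neural retina.

She can reasonably infer that Clrn1 mRNA is expressed mainly in the inner retina at birth, when the layers are still forming, and in the inner nuclear layer at two weeks and in adulthood. Photoreceptors are unlikely to be a major source, although low expression is not excluded. She should microdissect the inner retina of newborns and the inner nuclear layer of older animals, keeping the outer retina for comparison. Because that layer contains Müller glia as well as bipolar, amacrine and horizontal cells, naming the expressing cell type would require co-labelling, and the protein need not stay in the layer where its RNA lies.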